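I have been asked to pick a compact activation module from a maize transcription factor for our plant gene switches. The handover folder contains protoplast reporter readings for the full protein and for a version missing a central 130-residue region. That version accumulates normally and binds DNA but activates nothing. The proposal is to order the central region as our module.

I could end up ordering the wrong piece. Such a big excision can disable an intact activator beside it while sparing accumulation and DNA binding. First I'll walk gapless 20-residue deletions through the region and both flanks, and test DNA-tethered fragments lacking the region. If only a flank is needed and it works alone, that is my module. Wherever a small deletion kills activation, especially between domains, I'll substitute unrelated sequences of matching length. Recovery would suggest spacing, for activation only. Any other function needs its own replacement test.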